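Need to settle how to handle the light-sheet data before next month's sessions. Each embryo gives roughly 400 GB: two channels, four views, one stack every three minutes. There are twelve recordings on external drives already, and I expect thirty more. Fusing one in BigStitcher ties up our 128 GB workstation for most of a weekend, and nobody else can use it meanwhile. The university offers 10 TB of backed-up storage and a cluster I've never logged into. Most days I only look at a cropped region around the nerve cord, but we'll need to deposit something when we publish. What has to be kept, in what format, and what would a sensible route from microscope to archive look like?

Keep the raw views, acquisition metadata, BigStitcher XML registrations, scripts and the crops you measure. Whole fused volumes can be regenerated. Your 42 recordings total about 17 TB, and lossless compression often shrinks such data two- to threefold, so they may just fit in 10 TB. Test one now, and ask about extra quota or tape. Back up the existing twelve first, since external drives are your biggest risk.

After each session, copy the data to cluster scratch, verify checksums and convert to multiresolution OME-Zarr or N5 with lossless Zstandard compression. Put that copy in backed-up storage, and check it against the original before clearing anything. Register the views, then fuse only a bounding box around the nerve cord, in 16-bit, plus a fourfold downsampled overview. Those are all the workstation needs to hold.

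Request a cluster account this week and ask the support staff to help you run BigStitcher-Spark on an embryo you've already fused. If that isn't ready by next month, cropped fusion overnight on the workstation should tide you over.

For publication, use the BioImage Archive, which is free. Plan on depositing the analyzed crops as OME-Zarr, with registrations, code and at least one full raw recording, and contact them early about taking the rest.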